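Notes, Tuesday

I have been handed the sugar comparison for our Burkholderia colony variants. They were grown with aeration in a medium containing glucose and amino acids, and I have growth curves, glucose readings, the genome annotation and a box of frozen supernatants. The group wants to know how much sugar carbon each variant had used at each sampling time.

If I simply multiplied glucose loss by six, I could count carbon still dissolved in the flask as eaten. Roughly a third to nine tenths of the glucose may wait there as gluconate for later use, depending on the variant. Finding no glucose dehydrogenase in the annotation would not rule that out.

That range rests on little evidence, so I need my own measurements. I will thaw the supernatants, assay gluconate and any 2-ketogluconate, and add both to glucose. Six times the millimolar drop in that total from fresh medium gives me mmol carbon consumed per litre.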